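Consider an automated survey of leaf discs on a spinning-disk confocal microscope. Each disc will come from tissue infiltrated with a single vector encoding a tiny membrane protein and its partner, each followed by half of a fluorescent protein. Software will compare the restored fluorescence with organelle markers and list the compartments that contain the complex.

A list drawn from that one vector could omit a whole organelle, however many discs are scanned. With tiny membrane proteins, exchanging the fragments can remove one site while another still glows, and moving the tag to the other end can relocate the signal. Build both reciprocal pairings with the small protein tagged at each terminus, and report all four separately. Matching patterns would make the original list credible, whereas marker overlap at a new site should change your mind and add a provisional entry. Exclude no compartment on the first vector alone.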